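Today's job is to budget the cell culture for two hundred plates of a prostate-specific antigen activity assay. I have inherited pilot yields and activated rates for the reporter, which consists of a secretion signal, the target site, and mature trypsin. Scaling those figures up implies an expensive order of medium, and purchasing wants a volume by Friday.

My volume equals total activity needed divided by the product of milligrams per liter and activity per milligram. This reporter lacks trypsinogen's acidic propeptide, which can lower both factors. The activity penalty alone could roughly quadruple my order. Before committing, I will put the whole propeptide back upstream of the target site, leaving the cut at trypsin's exact mature start. The yield gain is poorly characterized, so I will measure both factors in parallel pilots of the two designs and budget from those. I must also confirm that our samples contain no enterokinase.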